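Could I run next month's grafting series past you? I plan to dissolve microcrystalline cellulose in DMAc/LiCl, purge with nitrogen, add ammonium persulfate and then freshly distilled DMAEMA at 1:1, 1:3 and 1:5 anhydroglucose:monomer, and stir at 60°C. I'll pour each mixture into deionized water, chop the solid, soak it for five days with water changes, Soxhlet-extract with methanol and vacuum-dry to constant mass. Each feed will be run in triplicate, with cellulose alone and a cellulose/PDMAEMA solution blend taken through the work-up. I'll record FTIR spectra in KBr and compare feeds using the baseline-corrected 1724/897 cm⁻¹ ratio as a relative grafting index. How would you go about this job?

The band at 1724 cm⁻¹ reports carbonyl groups, whatever they belong to, so we need to work out how the solid could acquire them without any grafting.

Free PDMAEMA is the obvious route, since it will form alongside any grafts and could be trapped as the cellulose precipitates. However, it dissolves in cool water and methanol, the extraction is thorough, and your solution blend tests that entrapment reasonably well. Residual monomer should wash out more easily still. Retained DMAc and absorbed water appear mainly around 1620 to 1650 cm⁻¹, and the cellulose control would reveal interference from them.

The denominator also deserves thought, because the 897 cm⁻¹ band changes with cellulose crystallinity. Since every sample is dissolved and regenerated the same way, it should serve for a relative index, and taking a ratio largely cancels pellet loading.

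That leaves the initiator. Persulfate at 60°C can oxidize cellulose to ketones, aldehydes and carboxylic acids, which absorb at roughly 1710 to 1740 cm⁻¹. Dissolved chains are fully exposed, and here they meet persulfate before the monomer arrives. These carbonyls belong to the backbone, so they survive extraction. As described, neither control sees persulfate, so both could look clean while an ungrafted product shows an apparent ester band. Nor can we assume a constant offset, because DMAEMA competes for radicals and its amine reacts with persulfate, so oxidation may vary with feed.

I would run the series with two additions. First, take cellulose through the full persulfate treatment, heating and work-up without monomer. Second, check in your existing spectra that the dimethylamino bands near 2770 and 2820 cm⁻¹ grow with the carbonyl, bearing in mind that protonation weakens them. If the new blank and the blend show little carbonyl and those bands track the index, we can compare feeds with reasonable confidence. Oxidation may prove small, but I think it is a real risk, especially at the lowest feed.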